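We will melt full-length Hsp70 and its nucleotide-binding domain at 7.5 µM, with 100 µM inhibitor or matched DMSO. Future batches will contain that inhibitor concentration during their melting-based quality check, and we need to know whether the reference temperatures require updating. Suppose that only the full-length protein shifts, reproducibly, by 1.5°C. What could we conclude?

Comparing an additive with its absence lumps specific and generic effects together. Plant breeders face this when shaking in solvent doubles some shoots' chromosomes without the drug, possibly through stress, though the plants are useful regardless. Similarly, detergent can shift whole Hsp70 while sparing the fragment. Findings vary among laboratories, so anyone claiming a binding site would need to check that.

The error arises only when the shift is attributed to a site, however. You need the total offset caused by this inhibitor, which is the same however it arises. You could conclude that only the full-length reference needs changing.

1. Run replicate melts as drafted, in the quality-check buffer.
2. Calculate each construct's shift and its uncertainty.
3. Raise the full-length reference by the measured amount for batches containing inhibitor.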